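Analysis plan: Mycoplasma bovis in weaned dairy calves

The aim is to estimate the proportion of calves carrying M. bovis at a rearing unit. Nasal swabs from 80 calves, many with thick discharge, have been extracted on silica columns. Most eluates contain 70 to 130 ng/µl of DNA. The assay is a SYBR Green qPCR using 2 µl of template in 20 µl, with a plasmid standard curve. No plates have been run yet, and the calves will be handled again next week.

We will test all 80 extracts both undiluted and at 1:10, and collect nasopharyngeal swabs at the next handling. A single undiluted well would seem to offer the most target, but mucus-rich extracts can remain inhibitory after column purification and give no signal at all. Dilution costs about 3.3 cycles and pays whenever it removes a longer delay. In sheep nasal extracts it can multiply the positives severalfold. That evidence is narrow and may not transfer to calves, so the paired wells will decide.

1. Sampling. A long swab will be passed ventromedially through one nostril, with depth judged from the distance to the inner corner of the eye. We expect more target and less background there, whereas nasal swabs may miss most carriers even after dilution.
2. Input. Total DNA per reaction will be recorded for both sample types. Our nasal inputs lie around 200 ng, which is a warning level but not a validated cutoff. Background DNA is only a suspected cause.
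3. Calls. Amplification with the correct melt peak in either well will count as positive.
4. Inhibition. We will calculate ΔCq = Cq(1:10) − Cq(undiluted). Values clearly below the magnitude of the standard curve's slope, about 3.3, will indicate inhibition.
5. Working dilution. We will compare the numbers positive only when diluted and only when undiluted, since the worst-affected extracts yield no ΔCq. If dilution rescues none and ΔCq is near 3.3, later work will use undiluted DNA.
6. Loads. For inhibited extracts, the 1:10 estimate will be multiplied by ten, with a further dilution or spiked control to check for remaining delay.
7. Confirmation. A subset that includes negatives will undergo an independent conventional PCR and sequencing, because related mycoplasmas can produce misleading bands.

Carriage will be estimated from the nasopharyngeal results. Nasal results will be reported as detectable shedding.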